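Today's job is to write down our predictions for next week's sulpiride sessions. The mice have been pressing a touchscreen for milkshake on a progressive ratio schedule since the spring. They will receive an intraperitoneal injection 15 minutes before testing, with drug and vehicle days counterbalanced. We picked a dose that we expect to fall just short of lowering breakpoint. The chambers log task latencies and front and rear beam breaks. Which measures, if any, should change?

The easy forecast is that a dose too weak to shift breakpoint will shift nothing, but that assumes all behaviour is equally sensitive. Months of practice may protect cued responding from dopamine blockade while leaving wandering and exploration exposed.

So I need two forecasts. For trained behaviour, I predict little change in breakpoint, post-reinforcement pause or collection latency. Fetching milkshake is as rehearsed as touching the screen, which makes it a weak motor control. For spontaneous behaviour, I predict fewer beam breaks per minute, perhaps by a quarter.

To test that, I will divide each beam's count by session duration and compare drug with vehicle within each mouse, keeping front and rear apart. A drop at both ends would make me suspect motor suppression, while a drop at the screen alone would suggest less engagement.

If activity falls and breakpoint holds, I will call the drug active and propose a 40-minute wait before any dose increase. The supporting evidence is slim and the training explanation is untested, so our own beam records must settle it.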